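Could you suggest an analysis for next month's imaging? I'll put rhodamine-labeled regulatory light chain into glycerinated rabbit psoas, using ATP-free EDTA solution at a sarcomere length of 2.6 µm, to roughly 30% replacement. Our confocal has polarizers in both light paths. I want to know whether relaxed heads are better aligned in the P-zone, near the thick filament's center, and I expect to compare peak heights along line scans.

Expect the P-zone to be brightest after this exchange, but a taller peak needn't mean better alignment, since labeling can be uneven. Findings vary among labs, so test your total intensity against a uniform-label model convolved with your measured point spread function. If it misses, give each zone its own density. For alignment, excite parallel and perpendicular to the fiber, detecting both polarizations each time. Extract P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's tilt from the filament axis. It is independent of overall brightness, so fit it with your blur and use it to rank the zones.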